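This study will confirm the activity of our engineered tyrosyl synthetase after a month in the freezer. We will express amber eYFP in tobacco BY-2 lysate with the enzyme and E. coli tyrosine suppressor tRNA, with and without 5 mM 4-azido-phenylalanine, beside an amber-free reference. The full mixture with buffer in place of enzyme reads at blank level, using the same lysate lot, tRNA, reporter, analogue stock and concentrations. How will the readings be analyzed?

We will use the ordinary comparison with and without analogue. That comparison overcredits a synthetase when lysate, tRNA and analogue produce fluorescence by themselves. Our mixture already reads at blank level without enzyme under identical conditions, so no further control is needed.

We will subtract the template-free blank, average the replicates and express the difference between wells with and without analogue as a fraction of the amber-free reference. A reproducible increase with analogue will be taken to show that the stored synthetase is active.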